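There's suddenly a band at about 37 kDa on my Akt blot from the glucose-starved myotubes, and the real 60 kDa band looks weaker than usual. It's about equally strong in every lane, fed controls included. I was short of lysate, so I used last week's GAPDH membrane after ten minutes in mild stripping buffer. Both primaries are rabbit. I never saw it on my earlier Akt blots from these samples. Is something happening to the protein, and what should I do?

That band is almost certainly leftover GAPDH, which runs at about 37 kDa. Mild stripping often leaves antibody on such an abundant target, and your anti-rabbit secondary detects it again. Equal intensity across lanes fits, and the weaker Akt probably reflects protein lost during stripping or a shorter exposure.

- To confirm, strip again, reblock and apply secondary alone. A returning 37 kDa band shows carryover, although a blank could mean the second strip finished the job.
- To rescue the membrane, cut it at about 50 kDa and reprobe the top for Akt overnight at 4 °C.
- For quantification, use your earlier blots or a fresh gel with 10 to 15 µg per lane.

Next time, cut the membrane first and probe the halves separately, which saves lysate and avoids stripping.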